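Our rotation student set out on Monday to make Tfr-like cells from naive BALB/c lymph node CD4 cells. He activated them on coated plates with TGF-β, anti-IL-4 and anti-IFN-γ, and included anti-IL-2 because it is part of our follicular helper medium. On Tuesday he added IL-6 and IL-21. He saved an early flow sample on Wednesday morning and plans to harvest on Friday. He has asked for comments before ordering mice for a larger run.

He should repeat the culture without anti-IL-2, IL-6 or IL-21. All three were meant to encourage CXCR5, but TGF-β present from activation already does so. Blocking IL-2 removes the support that newly induced FoxP3 needs, and the two cytokines drive FoxP3 down further. Wednesday's sample could mislead him, because double-positives can appear briefly under IL-6 and IL-21 and then vanish.

For the repeat, each flat-bottom 96-plate well should be coated with anti-CD3 and anti-CD28 (2 µg/mL each) and receive 4×10⁴ cells in 200 µL complete RPMI. The only supplements, given at once, are TGF-β (initially 5 ng/mL) and the IL-4 and IFN-γ antibodies (initially 10 µg/mL each). He should not substitute IL-2 for its blocker, as that suppresses CXCR5.

This simpler culture looks unimpressive early because FoxP3 comes first, so he should judge it on day 3.5 by CXCR5 and intracellular FoxP3 staining. About two cells in five, or more, should carry both. Only one laboratory's cultures underpin that expectation, so he should titrate and confirm it before ordering mice.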